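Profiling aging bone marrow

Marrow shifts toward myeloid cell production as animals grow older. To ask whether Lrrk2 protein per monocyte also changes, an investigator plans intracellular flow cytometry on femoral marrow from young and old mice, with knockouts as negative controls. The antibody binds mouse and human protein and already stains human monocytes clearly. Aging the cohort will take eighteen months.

Build the cohort from BAC transgenics overexpressing normal mouse Lrrk2 from its native promoter (JAX 012466). Their macrophages approach human abundance, whereas ordinary mouse macrophages have roughly fivefold less in culture. Wild-type marrow may consequently look like knockout marrow even with an excellent antibody.

At each age, take transgenic monocyte median fluorescence minus that of matched knockouts stained together. Because supporting evidence is sparse, first test marrow from both lines and nontransgenic littermates. The findings will describe overexpressing animals, and native levels require immunoblotting of sorted cells.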